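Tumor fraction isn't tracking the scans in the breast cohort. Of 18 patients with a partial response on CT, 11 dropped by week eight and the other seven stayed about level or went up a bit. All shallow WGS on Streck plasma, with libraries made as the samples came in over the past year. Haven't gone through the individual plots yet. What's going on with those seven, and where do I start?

My first suspicion is that those seven started near the detection limit, where small changes are noise. That's nominally 3% for ichorCNA, but in some datasets estimates level off near 5% even as tumor DNA falls. Start by listing their baseline values and viewing each patient's plots side by side. If values cluster low, measure your floor with known low-burden patient plasmas and healthy plasmas outside your reference panel. Healthy ones alone can understate it.

Flat profiles or floor values at both draws mean they're unmeasurable this way, and need ddPCR or a targeted panel. If clear gains and losses shrink but the estimate doesn't, suspect a different ploidy solution and refit with matching ploidy.

Next, check prep dates, kit lots and noise, since libraries made over a year invite batch effects. Remake suspect pairs together, and check SNP concordance for swaps.

If clean profiles really persist or grow, ask about bone or other disease outside the measured lesions, and check draw dates against scans. Those patients may be progressing early.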